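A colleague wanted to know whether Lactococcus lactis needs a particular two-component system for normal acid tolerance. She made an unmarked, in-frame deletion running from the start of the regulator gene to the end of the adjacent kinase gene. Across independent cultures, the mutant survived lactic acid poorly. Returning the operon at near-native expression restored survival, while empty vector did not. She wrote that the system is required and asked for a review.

Deleting and complementing can mislead when the kinase and regulator are removed separately. Each mutant keeps one partner, which may itself cause the defect, and rescue cannot exclude this because it also restores the partnership. A strain lacking both could be normal, so that strain must be tested.

Her deletion already removes both genes. No partner remains to act alone, and restoring the pair rescues survival. Her conclusion can go forward: the system is required for normal acid tolerance under the conditions she tested.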